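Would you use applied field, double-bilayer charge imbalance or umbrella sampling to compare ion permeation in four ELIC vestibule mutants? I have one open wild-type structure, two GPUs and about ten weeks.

I'd use applied field, after relaxing the structure. It gives conductance and ion distributions directly, needs only one bilayer, and is the easiest way to treat five constructs identically on two GPUs.

Cations enter ELIC's vestibule mainly through lateral gaps between subunits. These can be too narrow even in an open structure, suppressing inward current and confounding your comparison. Spend the first week on two 1 µs wild-type runs without voltage or backbone restraints, keeping the agonist weakly tethered. Once RMSD and gap widths plateau, pick two snapshots with open, hydrated pores. If the pore collapses, try restraints of about 0.5 to 1 kcal/mol/Å² on just the pore helix backbones, checking that the gaps still relax.

CHARMM36m in 2:1:1 POPC:POPE:POPG is a reasonable setup. Use 150 mM NaCl, because high salt screens the vestibule charges you may be testing, and omit divalents, which inhibit ELIC.

In week two, restrain each backbone to its snapshot at 5 kcal/mol/Å² to prevent distortion under voltage. Pilot at ±300 mV, with the field set to voltage divided by full box height. Strong outward rectification suggests entry is still restricted.

Then build the mutants from both snapshots, changing all five subunits, equilibrate each replicate for about 50 ns, and drive cations inward. If each GPU manages 150 ns a day, six weeks gives over 12 µs, enough for four 550 ns runs per construct with room for equilibration. That leaves two weeks for analysis and reruns.

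Let the pilot's crossing rate decide whether to continue. A simulated conductance of 20 pS would give about 80 crossings per construct, enough to resolve a twofold change but not a 20% one. If counts are low despite open gaps, try 500 mV, accepting that stronger fields can mask subtle differences. Save frames every 10 to 20 ps and compare vestibule ion densities too, since they converge sooner than currents.

Umbrella sampling is better if the relaxed wild type barely conducts or a mutation introduces a large barrier. Cover just the vestibule, lateral route and adjoining bulk, starting with 1 Å spacing, a restraint perpendicular to the path and 10 to 20 ns per window. It gives energetics, but converting those to conductance is unreliable when several ions are involved.

Double-bilayer charge imbalance earns its cost when you need different solutions on each side, as for reversal potentials. Here it would roughly double the system size with little benefit.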